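Meeting a first requirement says little about meeting the rest. Bacillus spores given a plasmid encoding a fluorescent surface protein nearly all keep its resistance marker, yet many stay dark, for unknown reasons. Glowing also requires the protein to be made, matured and anchored.

Similarly, a small protein designed to carry a binding motif may fold well and withstand heat but hardly bind its partner, possibly because its helices sit wrongly. Both preliminary tests pass things that fail in use.

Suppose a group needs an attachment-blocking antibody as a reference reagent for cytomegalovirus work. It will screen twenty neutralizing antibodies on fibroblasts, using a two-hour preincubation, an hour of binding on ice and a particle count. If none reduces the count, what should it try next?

This screen also examines only a first requirement, so later failures will go unseen. Cold binding probably reflects tethering to heparan sulfate, which, like resistance or folding, can persist when the next step fails. Antibodies that prevent stable attachment could be discarded.

The group should retest the same panel warm. An inhibitor with no effect on ice can halve particles retained at 37°C, though the evidence covers only one. Expose cells for 20 minutes at 37°C, then fix after 100 minutes in antibody-containing medium. Count surface and internal particles, scoring penetration separately as capsids without envelope label. Shortlist antibodies that lower the total, and check for degradation at earlier times.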